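In ex vivo human IFN-γ ELISPOT with peptides of about 18 residues, CD8 cells still attached to their magnetic selection beads give about as many spots as CD4-depleted peripheral blood mononuclear cells (PBMCs). One anti-CD8 separation therefore supplies both the CD8 and CD4 assays. The usual approach of splitting the sample, depleting one subset from each half and discarding the beads takes twice as much blood.

1. Count the starting PBMCs. Add about five washed M-450 anti-CD8 Dynabeads per expected CD8 cell and mix for 20 minutes at 4°C. Do not reverse the separation, because bead-selected CD4 cells give substantially fewer spots than CD8-depleted PBMCs.
2. Apply the magnet and keep the unbound cells for the CD4 assay. Flow cytometry is a workable way to confirm that CD8 depletion exceeds 95%.
3. Wash the bound cells twice and keep them, beads attached, for the CD8 assay.
4. Resuspend each fraction in 1 ml of medium per 5 million starting PBMCs and plate 100 µl per well.
5. Use a final concentration of 3.3 µg/ml of each peptide in CD8 wells. With or without beads, CD8 responses to these long peptides weaken or vanish at a tenth of that dose, although a 10-residue peptide can stay active.
6. Use 0.33 µg/ml of each peptide in CD4 wells. The higher dose reduces CD4 counts, for unknown reasons.
7. Incubate for 24 hours and report spots per 500,000 starting PBMCs.

Adding or removing antigen-presenting cells leaves CD8 counts unchanged, so they are probably unnecessary or not limiting at 3.3 µg/ml. A few may still carry over with the beads and suffice. Either way, you need not add any.

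Equivalence holds for known responses to herpes simplex virus 2 peptide pools. Bound cells also detect Epstein-Barr virus responses in frozen samples, but equivalence is not established for other antigens, beads or cytokines, for longer peptides or near the detection limit.

For those uses, first compare bound cells with CD4-depleted PBMCs from equal starting numbers in two or three known responders, including a weak one. Run replicates at 3.3 µg/ml per peptide, with matched DMSO-only controls. If counts agree within replicate scatter and background is low, adopt the single separation. Otherwise, keep the two depletions. This shows whether the method works, but not why.

Ordinary depletion is fine when blood is plentiful or you want only CD8 responses. For whole proteins or other antigens that need uptake and processing, keep antigen-presenting cells in the well. When blood is limited and you need both CD4 and CD8 responses to peptides, do one anti-CD8 separation and plate both fractions.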